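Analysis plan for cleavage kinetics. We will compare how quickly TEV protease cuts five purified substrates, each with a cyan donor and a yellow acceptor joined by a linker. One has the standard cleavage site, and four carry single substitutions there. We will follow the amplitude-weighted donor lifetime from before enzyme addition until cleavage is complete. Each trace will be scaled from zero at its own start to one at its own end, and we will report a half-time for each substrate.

The usual practice of skipping donor-only samples for individual variants is flawed when FRET efficiencies are compared. A point-mutant construct can differ from its parent in unquenched lifetime by as much as the FRET effect, so a shared reference can hide or exaggerate transfer. Here, however, each trace supplies its own endpoints. The fraction cleaved is (τ(t) − τstart)/(τend − τstart), from which a constant baseline difference cancels. We will therefore prepare no separate donor-only samples and will read each half-time where the scaled trace crosses 0.5.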